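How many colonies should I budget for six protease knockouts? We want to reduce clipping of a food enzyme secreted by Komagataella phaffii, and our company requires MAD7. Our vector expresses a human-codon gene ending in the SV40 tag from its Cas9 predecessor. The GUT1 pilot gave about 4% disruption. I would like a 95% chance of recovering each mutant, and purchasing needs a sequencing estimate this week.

At disruption frequency p, you need ln(0.05)/ln(1−p) colonies, rounded up. That means 74 per gene at 4%, but four at 60%, so improve the vector before budgeting.

Your SV40 nuclear localization signal is the likely bottleneck. Substituting the yeast's Set7 signal at the C-terminus can raise editing around tenfold. Cross both signals with a few human-codon MAD7 variants, since these choices interact, and score 40–70 transformants each at GUT1. Yeast recoding can reduce both editing and colony numbers.

Then estimate p at your protease genes, which may edit far less readily.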